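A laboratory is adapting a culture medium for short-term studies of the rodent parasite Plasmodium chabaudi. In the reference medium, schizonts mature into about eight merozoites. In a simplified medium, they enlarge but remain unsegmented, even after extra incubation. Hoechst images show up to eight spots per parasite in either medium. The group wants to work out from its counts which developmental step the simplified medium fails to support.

The missing segmentation matters because the last nuclear division accompanies it. Start with N nuclei. Each separates two chromosome sets inside one envelope, giving up to 2N spots. Successful division leaves 2N nuclei and failure leaves N, with the same spots either way. Eight spots could thus mean four nuclei.

It follows that Giemsa nuclei and Hoechst foci need separate counts from the same harvest. Divide mean foci by mean nuclei. Segmented controls should give about one, while a value approaching two suggests failed final division. This inference is little tested, and Giemsa may merge adjacent nuclei, so verify it by imaging envelopes.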